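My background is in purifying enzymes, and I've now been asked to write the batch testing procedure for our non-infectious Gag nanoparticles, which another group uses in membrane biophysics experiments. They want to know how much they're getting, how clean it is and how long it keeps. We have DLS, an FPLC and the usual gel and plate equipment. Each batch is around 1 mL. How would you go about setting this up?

I'd treat it like an enzyme release sheet, with particle integrity standing in for activity, and budget about 150 µL per batch. I'm assuming these are enveloped particles from cells.

For amount, report Gag in µg/mL by gel densitometry against a purified standard, or BSA if you label it as equivalents, alongside total protein by BCA. For HIV-1 Gag, 1 µg is roughly four billion particles, but mark that as an estimate. Borrow an NTA instrument if they need counts.

For cleanliness, report Gag as a percentage of the stained lane, confirm identity by western, and measure nucleic acid with a dye assay. Run DLS in triplicate, expecting roughly 100 to 180 nm and ideally a PDI below 0.2. A 50 µL injection on a small Superose 6 column will separate soluble protein from particles in the void. Neither method distinguishes host vesicles, so test a mock preparation and get cryo-EM once.

For shelf life, aliquot one batch at 4°C and at minus 80°C with 5 to 10% sucrose. Check DLS and Gag remaining after a brief spin at 0, 1, 2, 4 and 12 weeks. Protease protection, with and without detergent, tests membrane integrity.

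Set acceptance limits after three to five batches, and agree the buffer with the users first, since sucrose and osmolarity can affect their measurements.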